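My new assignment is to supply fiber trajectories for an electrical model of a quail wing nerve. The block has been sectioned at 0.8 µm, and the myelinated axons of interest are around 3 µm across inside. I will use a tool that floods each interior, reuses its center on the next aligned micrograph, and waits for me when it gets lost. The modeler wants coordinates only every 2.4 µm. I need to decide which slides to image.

The model's spacing should not set my tracing interval. I will trace at 0.8 µm and export every third coordinate afterward. Axons below about 4 µm leave little room for bends or alignment errors, which a simple tilt estimate ignores. Jumping straight to 2.4 µm would give me a third as many steps, but each could fail over four times as often, leaving more to fix. I cannot assume that ratio holds exactly in quail. I can check by counting total interruptions for the same fibers over one short length at each spacing.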